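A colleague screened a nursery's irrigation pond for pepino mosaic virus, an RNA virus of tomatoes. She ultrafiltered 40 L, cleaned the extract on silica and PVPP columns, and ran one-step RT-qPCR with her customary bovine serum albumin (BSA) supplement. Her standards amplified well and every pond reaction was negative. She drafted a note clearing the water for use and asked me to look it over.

Adding BSA is the natural first move, but it may barely relieve inhibition by humic substances that survive both columns. Her clean standards cannot reveal that. She should rerun with T4 gene 32 protein at 25 ng/µL alongside 400 ng/µL non-acetylated BSA. It probably assists reverse transcription and can recover several cycles. Results vary between labs, so she should spike target RNA into pond extract and water, with and without it. If the extract still lags by over two cycles, she should dilute or repurify. Negatives that remain inhibited are inconclusive.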